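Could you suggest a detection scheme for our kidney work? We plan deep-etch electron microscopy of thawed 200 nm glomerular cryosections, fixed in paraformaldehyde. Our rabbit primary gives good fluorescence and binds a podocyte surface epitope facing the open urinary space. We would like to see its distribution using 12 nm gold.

With a probe that large, I first ask what lies between it and the target, since anything buried tends to be undercounted. Coarse cellulose can give low sugar yields, probably because acid is slow to soak inside. In glomeruli, gold secondaries can similarly miss agrin within the basement membrane, probably through poor entry, and that calls for an unconjugated bridging antibody before the gold.

Such a failure needs dense matrix around the epitope. Yours faces an open space that the labelling solution will fill, and ordinary gold secondaries do label cell surfaces in these sections.

Use the usual two layers. Block in 2% BSA, apply the primary overnight at 4°C, wash, and add gold anti-rabbit at about 1:15 for two hours. Include your routine no-primary section, then wash and fix in 2% glutaraldehyde.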